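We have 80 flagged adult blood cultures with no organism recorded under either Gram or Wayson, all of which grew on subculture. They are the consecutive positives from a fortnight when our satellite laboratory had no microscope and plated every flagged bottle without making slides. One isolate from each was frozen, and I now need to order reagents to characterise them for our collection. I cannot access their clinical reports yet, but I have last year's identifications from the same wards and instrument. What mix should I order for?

The usual approach is to apply last year's isolate proportions to the batch, and its weakness is that it fails if microscopy has already filtered out the easily seen organisms. That happens when Gram and Wayson smears are both examined and found empty. Staphylococci are rarely left after such filtering, and yeasts, chiefly Candida albicans, can account for around half of the growth. Forecasting then requires a separate miss rate for each group.

Your laboratory made no slides, however, and plated every flagged bottle. Visibility under the microscope played no part in deciding which isolates entered this batch. They are an ordinary run of positives, so last year's proportions are the right starting point.

1. Take all of last year's positive cultures from those wards, whatever their smears showed, and remove quality control samples.
2. Count them the way the frozen batch was assembled. If you froze likely skin contaminants and repeat cultures from the same patient, keep those in the reference list too.
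3. Sort the isolates into groups that need different reagents, such as staphylococci, streptococci and enterococci, Gram-negative rods, yeasts and others.
4. Divide each group's count by the total to obtain its proportion, p. Its expected number in your batch is 80 × p. Check that these numbers sum to 80.
5. Allow for chance by adding 2 × √[80 × p × (1 − p)] to each expected number and rounding up. This margin is crude for rare groups, and repeat cultures from one patient widen the spread, so keep a few spare tests of each kind.
6. Add your normal allowance for controls and repeats, and place the order.

When the clinical reports become available, compare them with the forecast and top up any shortfall. There is no reason to buy yeast reagents beyond their normal share.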